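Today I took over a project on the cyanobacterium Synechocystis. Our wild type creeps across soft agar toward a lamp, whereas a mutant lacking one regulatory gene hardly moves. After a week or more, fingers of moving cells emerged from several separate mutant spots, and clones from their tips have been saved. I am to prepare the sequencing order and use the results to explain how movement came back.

Picking a tip means picking the winner of a long race, and wild type can get better at that race too. If I sequence only escapers, a general speed gene could turn up in all of them and overshadow suppressors spread over several genes.

My order must therefore include wild-type front isolates. I will run independent spots with the same agar, temperature, lamp position and duration, then purify their leading edges even if nothing stands out. Both unselected parents go on the order too.

After removing parental variants and checking for large deletions, I will label genes altered in both backgrounds as probable adaptations to the plate. I will arrange the mutant-only changes by operon and pathway, looking for different lesions that would offset the missing regulator.

Two controls would miss a gene hit in half of wild-type lineages a quarter of the time, so ambiguous genes get targeted sequencing in more isolates. I have little evidence about how common this is in Synechocystis. I will rebuild candidate and shared alleles, alone and combined, in the original mutant and score movement early.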